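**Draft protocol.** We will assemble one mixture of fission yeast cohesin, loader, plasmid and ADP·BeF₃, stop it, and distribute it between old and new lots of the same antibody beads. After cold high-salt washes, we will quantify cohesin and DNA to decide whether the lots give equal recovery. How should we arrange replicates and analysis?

**Comments.** Signals from an arrested process can exaggerate how much has finished, as when drug-treated malaria parasites display an early sexual marker without developing further. Here, much of the DNA will be enclosed in a cohesin–loader intermediate, which passes for loaded unless removed by an hour in high salt at 32°C.

That misleads only if the conclusion concerns completion. Both lots sample the same mixture, so its composition cannot create a difference between them. No warm step is needed.

1. Give each lot four equal aliquots, alternating the handling order.
2. Wash cold, once in 750 mM NaCl and three times in 500 mM.
3. Report new-to-old recovery ratios for protein and DNA, with confidence intervals.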